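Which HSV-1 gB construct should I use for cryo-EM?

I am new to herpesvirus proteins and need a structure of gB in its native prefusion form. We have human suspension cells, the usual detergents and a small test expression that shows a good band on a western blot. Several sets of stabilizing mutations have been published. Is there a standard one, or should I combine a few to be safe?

Start with no mutations at all. Put residues 31–904 behind a signal peptide and an N-terminal tag, and solubilize with DDM/CHS at pH 8. With its membrane-proximal region and N-terminal tethering helix intact, gB stays around 80% closed. That estimate has a narrow evidence base, so count your own particles.

The published prolines, H516P and N511P, give you a different conformation. They discourage the straight central helix of postfusion gB, but closed gB needs that helix straight too. What remains is an open, primed form that is easily mistaken for the resting one.

If you need every particle closed, use S392C/A527C alone. It ties domain II to the central helix before it can slide, at the cost of some distortion in the 392 loop. Don't swap in Q532C, which sits along the direction of opening.

Whichever you make, split the prefusion-like particles by 3D classification. Look for a sealed top and straight bundled helices, as opposed to a cracked top and kinked tips. Compare mutants with wild type this way, since antibodies may recognize both forms.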